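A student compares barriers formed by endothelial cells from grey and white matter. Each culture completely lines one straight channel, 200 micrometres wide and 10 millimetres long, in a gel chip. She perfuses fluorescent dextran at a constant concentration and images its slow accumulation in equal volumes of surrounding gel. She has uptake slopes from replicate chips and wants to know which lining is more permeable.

Hastily adjusting for vessel volume would correct a difference these chips lack. Early flux per area is permeability P times concentration C, so through surface S, the escaped amount rises with slope PSC.

In brain lesions, S is unknown, so one reports plasma volume and contrasts with and without it. Its direction varies between labs and needs checking, and wider vessels can make adjustment hide leakiness.

Here, identical channels share S = π × diameter × length. Calculate P = slope / (SC) and compare the cultures as usual.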